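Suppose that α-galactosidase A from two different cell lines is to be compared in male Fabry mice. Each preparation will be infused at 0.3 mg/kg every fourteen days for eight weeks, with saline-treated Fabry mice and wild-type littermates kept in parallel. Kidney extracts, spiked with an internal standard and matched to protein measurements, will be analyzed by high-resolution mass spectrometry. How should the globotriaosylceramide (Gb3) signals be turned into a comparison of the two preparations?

Total Gb3 is a sum over many molecular species. Group them by their number of extra hydroxyls, so that the saline total is N + H1 + H2, where N has none.

Under this regimen, N falls while H1 and H2 remain essentially unchanged. The cause is unknown. If treatment leaves a fraction r of N, the treated total is rN + H1 + H2. Writing f for the hydroxylated share in saline controls gives:

Treated total / saline total = f + (1 − f)r.

The total therefore cannot drop below f, however small r becomes. In practice, expect about half of kidney Gb3 to remain. For illustration, take f = 0.5. Preparations with r = 0.1 and r = 0.2 then give totals of 55% and 60%, so a twofold difference nearly disappears. Similar totals cannot demonstrate equivalence, and estimating r requires measuring N separately.

1. Acquire positive-ion scans over m/z 750–1600 and assign protonated Gb3 ions within 2 ppm.
2. Place ordinary species such as d18:1/16:0 in N. Add 15.9949 Da for H1 and 31.9898 Da for H2.
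3. Quantify each species against the internal standard, divide by protein, and sum each class for every mouse.
4. Divide each class and the total by its own saline mean and multiply by 100. For N, this estimates 100r.
5. Divide each class by that mouse's total to obtain its share of the residual.
6. Show the wild-type values, because healthy kidney contains Gb3 too.
7. Regroup by chain length and unsaturation to check that persistence tracks hydroxylation, as the evidence for the pattern is limited.

The algebra does not establish that real preparations will separate better on N, so let the measured classes guide the choice. If H1 and H2 are minor or fall in step with N, keep the total. If much N remains, examine dose and delivery. If H1 and H2 are substantial and unchanged, report them separately and first try comparing the preparations on N, alongside the total.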